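Metabolite profiling is meant to tell us which of a cell's small molecules rise or fall. For the cofactor NADP, it can get the direction wrong. The molecule's forms probably decay and interconvert during extraction and storage, to different extents in the groups being compared.

Anatomists face something similar when they soak thawed, unfixed brain in metal salts to reveal its neurons. At the customary warm temperatures the tissue digests itself, and few cells appear. In both cases, change during the procedure can pass for a fact about the original sample.

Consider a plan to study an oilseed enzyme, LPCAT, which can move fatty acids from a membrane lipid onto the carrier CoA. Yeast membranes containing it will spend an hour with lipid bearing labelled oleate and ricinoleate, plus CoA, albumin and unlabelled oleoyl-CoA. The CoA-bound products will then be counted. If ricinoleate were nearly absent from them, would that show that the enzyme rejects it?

These products, too, must outlast a spell in active material, and whichever is less durable will be undercounted. They stand where NADP and the neurons stood, while the yeast's thioesterases, which cut fatty acids off CoA, do the digesting. Apparent rejection could therefore conceal a preference, and plant LPCATs in fact remove ricinoleate three to six times faster than oleate. Cold helps with extracts and brains, but here would also slow the reaction of interest.

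Yeast membranes break down ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin shelters only the second. Even with the unlabelled pool, nearly all released ricinoleate becomes free acid, which extracts into chloroform. Keep that layer as well as the watery layer and its protein. Add free and CoA-bound label for each fatty acid, subtracting results from membranes without the enzyme. Finally, since phospholipases can free fatty acids directly, repeat with DTNB, which scavenges CoA, in excess over free thiols. Release that runs through CoA should almost vanish.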